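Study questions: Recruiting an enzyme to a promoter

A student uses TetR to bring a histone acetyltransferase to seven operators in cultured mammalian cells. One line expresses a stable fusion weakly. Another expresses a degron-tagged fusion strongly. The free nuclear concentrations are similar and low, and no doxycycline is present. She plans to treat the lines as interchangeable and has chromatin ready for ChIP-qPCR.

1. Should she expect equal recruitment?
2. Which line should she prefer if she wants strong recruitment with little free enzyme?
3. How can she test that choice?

Answer 1. She should not assume so. Destroying a bound fusion vacates its operator just as dissociation does. Thus Kd,app = (koff + kdeg)/kon, using the dissociation, degradation and association rate constants. If degradation were four times faster than dissociation, apparent Kd would rise fivefold. A concentration that filled half the sites with stable protein would then fill only one sixth.

Answer 2. She should prefer the stable, weakly expressed fusion. Making less protein reduces the free pool without shortening the time each molecule spends on DNA. The advantage largely disappears if both proteins saturate the operators or dissociate much faster than they are degraded.

Answer 3. She should perform ChIP against the shared TetR portion at matched free concentration, normalising to input and an unbound locus. She should then titrate expression of each variant separately and choose the lowest level near the enrichment plateau. Half-life alone cannot supply the difference, because the degron might also hinder binding directly, and the evidence for this effect comes mainly from LacI in yeast.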